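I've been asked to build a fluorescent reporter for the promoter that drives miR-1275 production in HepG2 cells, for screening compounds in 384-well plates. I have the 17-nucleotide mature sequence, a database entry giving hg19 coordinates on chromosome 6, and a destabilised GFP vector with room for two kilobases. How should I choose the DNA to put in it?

Everything I clone will follow from an address, and this address was given to just seventeen bases on an incomplete map. A string that short can turn up by luck. If its real origin was never assembled, the lucky match inherits the name, along with neighbouring DNA that may have nothing to do with its production.

Most ribosomal DNA is absent from hg19. If my cells make the RNA there, a chromosome 6 fragment would give me a whole screen of hits against the wrong promoter.

And miR-1275 does have that second candidate source: a 50-nucleotide transcript from the ribosomal spacer promoter spans it. I mustn't simply switch promoters, though. Being transcribed is different from being matured, the literature is mixed, and in one cell line the RT-qPCR signal requires the annotated gene.

I'll start by searching a telomere-to-telomere assembly with the mature sequence. Then I'll realign strand-specific nascent RNA data with multimappers kept and ribosomal filters disabled, using PRO-cap for starts and PRO-seq for 3′ ends. Reads running beyond the shared bases should tell me which sites are active.

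To connect that with the mature RNA, I'll delete the annotated hairpin and compare miR-1275 levels in sequence-confirmed clones and parental HepG2. If it vanishes, I'll clone around the chromosome 6 start site. If much survives, I'll hold the screen until I've traced the remainder.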